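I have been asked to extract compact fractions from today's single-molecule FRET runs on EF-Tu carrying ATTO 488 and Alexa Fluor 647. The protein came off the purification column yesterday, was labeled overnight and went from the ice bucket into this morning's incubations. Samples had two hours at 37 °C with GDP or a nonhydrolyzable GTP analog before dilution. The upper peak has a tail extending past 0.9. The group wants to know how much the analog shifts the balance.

That tail makes me think about sample history for a moment. When this labeled protein is frozen and thawed, it sometimes develops an extra population at 0.9–1 that passes for compact molecules. With a thawed tube, I would need a never-frozen GDP reference before believing the peak area.

But this protein went from column to labeling to ice to microscope. There was no freezing step, so that explanation does not apply, and I have no reason to request another batch. A real compact peak has width, and some of its bursts will naturally fall above 0.9. Removing them would undercount the state I am trying to measure.

I will do the ordinary analysis. I will select doubly labeled molecules, apply our usual background and detection corrections, and fit open and compact populations in both histograms. Each compact fraction is the compact area divided by the sum of the two areas, tail included. The analog value minus the GDP value gives the shift. I will report that as today's result, with the usual replicates and second purification to follow.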